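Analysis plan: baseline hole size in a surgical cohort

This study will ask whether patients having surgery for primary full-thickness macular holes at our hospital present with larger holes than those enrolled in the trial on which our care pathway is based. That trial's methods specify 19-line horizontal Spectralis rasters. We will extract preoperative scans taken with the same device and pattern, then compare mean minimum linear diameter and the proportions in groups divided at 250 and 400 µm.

Scan pattern matters when modes are mixed, because these rasters average about 50 µm below centered radial scans, which would otherwise be our choice for sizing. Here the comparator was itself measured on horizontal rasters. Radial values would make our patients' holes appear larger through method alone, so the routine scans are the appropriate source. Graders will select the horizontal section showing the widest hole and measure its narrowest gap parallel to the pigment epithelium, avoiding any operculum. We will state the scan mode and compare these diameters and groups with the trial's, without adjustment.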